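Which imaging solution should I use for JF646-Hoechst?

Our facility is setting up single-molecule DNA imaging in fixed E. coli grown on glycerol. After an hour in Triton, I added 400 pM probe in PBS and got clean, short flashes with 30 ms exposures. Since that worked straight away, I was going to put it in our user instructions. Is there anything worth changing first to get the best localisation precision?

**Best answer:** Yes, swap the PBS for a freshly mixed buffer containing 100 mM Tris, 10 mM NaCl and 100 mM MEA (cysteamine). Titrate it to pH 8.0 with the MEA already dissolved, and skip the oxygen scavenger.

That may sound wrong, because dSTORM uses thiols to switch dyes off, and your flashes already come from binding. However, the JF Hoechst conjugates deliver more photons per frame in this buffer while their events last about as long. Clean flashes in PBS therefore do not mean that you have reached the best precision. The JF503 version responds most strongly, so measure what JF646 gives you.

Film the same bacteria in each solution without touching the settings, rinsing at least three times at the exchange. Before linking detections across frames, compare brightness and nearest-neighbour (NeNA) precision. Also check that events are no shorter and keep arriving steadily.

Tell users that this is supported only in fixed E. coli, and that MEA itself is not proven to be the cause. Anyone also imaging PAmCherry should use thiol-free 150 mM Tris at pH 8.0, since reducing buffers can impair that protein.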